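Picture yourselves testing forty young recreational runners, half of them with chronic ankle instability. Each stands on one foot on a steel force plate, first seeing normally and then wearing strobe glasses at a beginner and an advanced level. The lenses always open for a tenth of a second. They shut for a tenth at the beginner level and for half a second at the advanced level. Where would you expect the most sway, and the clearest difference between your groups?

If you said advanced, do two sums. Shut time over cycle time takes you from 50% to 83% occlusion. One over cycle time takes you from five flashes a second to fewer than two. You've traded faster flicker for more darkness, so those labels don't rank difficulty.

Expect your healthy runners to worsen about equally at both levels. The injured runners may actually struggle most, and differ most from the others, at beginner. That's far from established, so balance the order, treat levels as categories, and test the group-by-level interaction two-sided.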